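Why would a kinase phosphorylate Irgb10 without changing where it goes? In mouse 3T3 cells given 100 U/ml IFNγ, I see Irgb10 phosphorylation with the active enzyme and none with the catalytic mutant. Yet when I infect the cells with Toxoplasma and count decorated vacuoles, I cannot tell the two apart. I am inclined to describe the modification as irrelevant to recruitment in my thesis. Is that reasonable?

It is too early to say that. With strong induction, a kinase might modify part of the Irgb10 pool and leave ample protein to cover the vacuole. Even if the covering became much thinner, your count could stay the same.

Map loading in control cells at 0, 0.1, 0.3, 1, 3, 30 and 100 U/ml. Then test enzyme, mutant and empty vector just above the detection threshold, partway up the curve and at 100, confirming equal Irgb10 expression. Around 0.3 U/ml is a sensible first guess, although support for it is too sparse to replace your own titration.

Find 20–40 vacuoles per sample without viewing the Irgb10 channel, then quantify their signal above background at one exposure that avoids saturation. Work out 1 − (enzyme mean / mutant mean) at each dose, with confidence intervals from independent repeats.

An activity-dependent loss that disappears at higher doses would suggest that your priming hid the effect. If there is no loss anywhere on the curve, your thesis can argue that the kinase leaves recruitment intact.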